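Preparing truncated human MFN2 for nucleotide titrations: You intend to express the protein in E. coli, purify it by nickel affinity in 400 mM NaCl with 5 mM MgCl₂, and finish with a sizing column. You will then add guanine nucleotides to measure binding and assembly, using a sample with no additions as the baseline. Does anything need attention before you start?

Expect trouble with the baseline. These buffers yield MFN2 that already holds GTP or GDP from the bacteria, and most of it is dimeric. Filled sites distort the titration, while existing dimers hide the assembly you want to measure.

To prevent this, use 1 M NaCl at pH 7.5 for lysis and for Ni-NTA binding, washing and elution. Dialyze overnight against 800 mM NaCl. Exclude magnesium from all of these steps and from any tag cleavage. Introduce it at gel filtration, in 20 mM HEPES at pH 7.5, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

To verify the preparation, denature a measured amount and quantify released GDP and GTP against standards by HPLC at 254 nm. Confirm that an untreated aliquot is monomeric by gel filtration with light scattering. You need both tests, since stripped protein can bind GDP and remain a monomer.

Apparent capacity may still be only about half a site per molecule. Titrate the batch that passes both tests, and fit its stoichiometry as a free parameter.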